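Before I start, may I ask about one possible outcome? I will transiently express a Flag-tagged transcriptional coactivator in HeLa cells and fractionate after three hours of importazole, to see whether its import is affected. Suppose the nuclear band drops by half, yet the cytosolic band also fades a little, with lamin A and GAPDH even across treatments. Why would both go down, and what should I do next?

Importazole can lower both bands in transiently transfected human cells, even as it impairs import. Nobody knows why. It might keep transcription factors needed for plasmid expression out of the nucleus, or kill heavily transfected cells.

Repeat with a non-nuclear Flag control. Check both proteins in whole lysate, because labs report differing responses and the two may diverge. If they do, normalize to your coactivator's total and confirm by imaging. If they fall together, accept impaired import only when your nuclear percentage loss consistently exceeds your cytosolic percentage loss and the control shows no comparable nuclear drop.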